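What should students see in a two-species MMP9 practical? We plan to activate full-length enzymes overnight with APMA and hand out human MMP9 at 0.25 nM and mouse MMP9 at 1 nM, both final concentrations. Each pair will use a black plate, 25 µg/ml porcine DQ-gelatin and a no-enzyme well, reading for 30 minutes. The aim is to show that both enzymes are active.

Best answer: Whenever enzymes from different animals share an assay, ask whether each can cut the substrate, since an active enzyme looks lifeless on one it can't. MMP9 has such a case. On human DQ-collagen IV at 1 nM, the human enzyme gives a rising signal while the mouse enzyme reportedly stays at the blank, for reasons unknown.

That problem requires a substrate that one of the two fails to digest. Yours is gelatin, which both cleave, and it is just what one would use to show their activity. Your concentrations are also the usual starting values.

Go ahead as planned, and expect both traces to rise above the no-enzyme well within the half hour. Have the students subtract the blank slope from each initial slope and take a clearly positive result as evidence of activity.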